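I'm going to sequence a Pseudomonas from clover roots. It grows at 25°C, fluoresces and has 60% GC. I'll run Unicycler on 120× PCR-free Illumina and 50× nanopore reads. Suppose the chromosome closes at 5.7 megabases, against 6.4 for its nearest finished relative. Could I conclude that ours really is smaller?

A shortfall can reflect the method whenever some sequences are harder to retrieve than others. In plant transposon mapping, for instance, real insertion junctions can go unread despite deep sequencing, probably because their local sequence amplifies or aligns badly. The counterpart here would be gaps in the Illumina graph carrying over into the hybrid and shrinking it. That can happen at extreme GC, although experience varies among labs, and such genomes warrant checking against a polished assembly built from long reads alone.

A loss on that scale, however, needs extensive regions that short reads represent poorly. Your genome is 60% GC, where hybrid and long-read assemblies agree in size, and you're asking about 700 kilobases of a closed chromosome. Go ahead with Unicycler and, if it closes at that length, report the smaller chromosome.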